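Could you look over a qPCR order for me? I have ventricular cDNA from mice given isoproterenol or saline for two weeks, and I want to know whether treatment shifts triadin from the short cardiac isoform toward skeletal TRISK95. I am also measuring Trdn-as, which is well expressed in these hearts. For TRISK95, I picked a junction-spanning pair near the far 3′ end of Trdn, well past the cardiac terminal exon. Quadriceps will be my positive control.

Move the forward primer upstream of the Trdn-as promoter. In mouse heart, that promoter also drives a non-coding sense RNA whose unannotated first exon splices onto the distal Trdn exons. Your pair would count it as TRISK95, probably inflating the saline baseline and understating induction, however well it performs in quadriceps.

Amplify from shared sequence around exon 8 into the first skeletal-specific exons, around 9–10, excluding the cardiac-specific end. Check those positions against the promoter, since numbering varies. This junction can also detect TRISK51, so confirm TRISK95 by western blot or long-range PCR.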